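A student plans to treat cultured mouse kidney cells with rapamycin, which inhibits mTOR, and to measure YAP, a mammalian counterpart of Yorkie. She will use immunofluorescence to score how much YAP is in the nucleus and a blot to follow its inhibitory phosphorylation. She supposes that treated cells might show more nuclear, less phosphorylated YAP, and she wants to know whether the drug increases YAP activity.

**Would that result establish activation?** No. In the Drosophila wing pouch, genetic TOR inhibition makes Yorkie more nuclear and less phosphorylated while its targets fall.

**Must her cells behave likewise?** No. The pattern is not evident even in fly eye or leg, so it is a reason to check her cells.

**What should she do?** She should measure several YAP transcriptional reporters with and without rapamycin, run YAP knockdown alongside, and keep only reporters that the knockdown lowers. She should claim activation only if those reporters rise with the drug.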